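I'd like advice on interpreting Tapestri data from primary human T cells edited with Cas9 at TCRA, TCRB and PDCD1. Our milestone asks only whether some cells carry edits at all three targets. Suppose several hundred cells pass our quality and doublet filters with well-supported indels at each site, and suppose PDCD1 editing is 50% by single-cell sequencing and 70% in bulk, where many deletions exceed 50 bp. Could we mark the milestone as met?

Yes, you could. At one PDCD1 site in primary human T cells where long deletions abound, Tapestri does report fewer edited alleles than bulk, with deletions beyond about 40 bp scarcer. That matters when you size a run from bulk, estimate an editing frequency, or call whether both copies are edited.

Your milestone asks only whether triple-edited cells exist, and it rests on indels that you would have directly observed. Missed deletions could hide additional triple-edited cells, but could not take away those already found. You need no further assay comparison or new amplicon to answer it.

Proceed with the standard analysis. Keep the cells that pass your quality and doublet filters, apply your normal read-support criteria at each cut site, and select the barcodes with at least one edited allele at each of the three targets. Report that count as the number of triple-edited cells detected, and show representative read alignments.

With several hundred such cells, state that the population contains cells edited at all three targets and sign off the milestone.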